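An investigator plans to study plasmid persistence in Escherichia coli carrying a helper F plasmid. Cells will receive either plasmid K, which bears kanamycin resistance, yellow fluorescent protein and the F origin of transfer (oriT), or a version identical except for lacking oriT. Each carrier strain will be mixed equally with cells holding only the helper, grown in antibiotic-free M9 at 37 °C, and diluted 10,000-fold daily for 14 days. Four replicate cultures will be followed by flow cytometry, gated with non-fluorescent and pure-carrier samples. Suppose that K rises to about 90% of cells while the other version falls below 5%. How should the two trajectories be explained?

Let's put numbers on the curves. A 10,000-fold dilution allows about 13.3 generations daily, giving us roughly 186 overall. Falling from 50% to below 5% takes a net disadvantage of only about 1.6% per generation or more, which is quite ordinary for a plasmid expressing resistance and a fluorescent protein, with perhaps some loss at division.

Could removing oriT change the burden enough to explain the contrast? Without transfer, K would need an advantage of about 1.2% per generation over helper-only cells to reach 90%. So a short noncoding sequence would have to turn a costly plasmid into a beneficial one, without antibiotic present. A small burden difference is possible, but that reversal is implausible, and being nicked and mobilised would more likely add cost.

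We should also ask whether the recipients' helper blocks mating, since F encodes surface and entry exclusion. Exclusion reduces transfer without abolishing it, and we only need net conversion of a few percent of cells per generation. Dense cultures over two weeks can plausibly supply that, and every new recipient already has the machinery to become a donor.

We therefore explain K's rise as helper-mediated conjugation outpacing its growth cost and segregational loss. The version without oriT cannot be mobilised, so its carriers are outgrown and diluted away. If K levels off near 90%, that is consistent with transfer into the remaining plasmid-free cells balancing their faster growth and continued production.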